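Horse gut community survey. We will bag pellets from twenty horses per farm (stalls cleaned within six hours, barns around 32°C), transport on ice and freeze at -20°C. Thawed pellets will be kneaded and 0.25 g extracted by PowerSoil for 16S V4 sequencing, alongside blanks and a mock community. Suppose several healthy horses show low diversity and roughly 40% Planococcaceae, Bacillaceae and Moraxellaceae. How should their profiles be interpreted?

The telling detail is which families dominate. Planococcaceae, Bacillaceae and Moraxellaceae are largely aerobic or oxygen-tolerant, and are normally minor in fresh horse faeces, where anaerobes such as Lachnospiraceae, Ruminococcaceae and Bacteroidales prevail.

Could they reach 40% on the stall floor? Moist dung at 32°C could support doubling times of roughly 30 to 60 minutes. Six hours would then allow about six to twelve doublings, and a population starting at 0.5% needs only about seven. Ice and freezing preserve whatever has already grown, and kneading mixes the overgrown surface throughout. Clean blanks and an accurate mock community would not reveal this. Differences in time on the floor also explain why only some horses are affected.

These profiles most likely reflect growth after defecation, with the bloom depressing diversity, and should not be read as dysbiosis or a distinct healthy gut type. Exclude them from farm comparisons, screen the others for smaller blooms, and resample rectally or straight after observed defecation, chilling immediately.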